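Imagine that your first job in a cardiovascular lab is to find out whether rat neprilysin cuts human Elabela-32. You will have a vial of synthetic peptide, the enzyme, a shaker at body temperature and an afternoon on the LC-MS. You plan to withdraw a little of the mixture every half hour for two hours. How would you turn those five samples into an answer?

A quick plot of the original ions would give you a proteolytic half-life for a peptide that isn't detectably cut. Nearly half of it can oxidize in those two hours, and the added mass hides it from that window.

So begin with full scans, and find any fragments and the intact chains that have gained 16 Da per oxygen. In all five samples, add oxidized to unmodified, divide by an internal standard, and compare with time zero. Given similar signals per mole, that's your uncut fraction. Claim cleavage only when it falls and fragments grow.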